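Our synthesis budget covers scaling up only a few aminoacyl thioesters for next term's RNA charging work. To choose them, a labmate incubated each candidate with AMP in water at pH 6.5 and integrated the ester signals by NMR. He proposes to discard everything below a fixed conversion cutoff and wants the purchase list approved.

Thioester yields measured on AMP run well below those of an RNA end, probably because the phosphate monoester's extra charge raises the diol's pKa. His cutoff could therefore discard useful candidates. Plain adenosine reacts comparably to RNA's phosphodiester, and its 5′-hydroxyl hardly competes. Before ordering, he should rescreen for at least a day with 20 mM adenosine and 200 mM thioester in 0.5–1 M MES at pH 6.5, dividing ester H1′ integrals by the H1′ total. Findings differ between laboratories, so he should keep AMP alongside to check the penalty.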